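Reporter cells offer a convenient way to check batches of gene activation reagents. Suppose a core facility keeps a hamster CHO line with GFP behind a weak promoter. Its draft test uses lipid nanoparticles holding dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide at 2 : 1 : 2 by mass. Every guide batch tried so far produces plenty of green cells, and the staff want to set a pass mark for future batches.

A useful test must fail an inactive guide, and this one might pass it. When MPH is plentiful, it can turn on a promoter without being guided there, so green cells alone do not certify a batch.

Rebuild the assay around a mass ratio of 0.8 : 0.00625 : 1, in the same order. The draft supplies 80 times that much MPH relative to guide, which halving or quartering would not remedy. Using individually packaged RNAs, give 100,000 cells 80 ng of dCas9-VP64 mRNA and 100 ng of either a trusted guide or a scrambled MS2-loop guide. Cross both with an MPH series spanning 0.1 to 100 ng, including 0.6 ng and a zero.

Score each dose as the difference in percent GFP-positive cells between the two guides. Adopt the lowest dose with a near-maximal score and scrambled fluorescence close to that of untreated cells. Confirm this with co-encapsulated RNAs over several total doses. Should background appear, reduce MPH and examine it alone.

Base the pass mark on this score. The starting ratio is thinly supported and promoters may differ in susceptibility, so recalibrate for any new reporter, cell line or formulation.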